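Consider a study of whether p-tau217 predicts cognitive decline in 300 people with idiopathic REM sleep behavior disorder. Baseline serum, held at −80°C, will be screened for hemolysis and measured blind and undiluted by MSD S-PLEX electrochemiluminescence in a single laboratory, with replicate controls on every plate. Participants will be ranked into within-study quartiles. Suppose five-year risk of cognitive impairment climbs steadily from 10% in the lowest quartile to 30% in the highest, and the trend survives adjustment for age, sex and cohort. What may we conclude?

My first thought is about serum, since p-tau217 is usually measured in plasma and serum concentrations can be lower. That would matter if many samples fell near the detection floor and their ranking became noise. But S-PLEX is very sensitive, the samples are undiluted, and a proportional shift leaves within-study quartiles unchanged. Random measurement error would also tend to flatten a gradient, so I can't see it creating this one.

Could something else raise both the marker and the risk? Age and differences in handling between cohorts are the obvious candidates, and the adjustment largely addresses them. Poor kidney function also raises blood p-tau217, but to explain a threefold difference it would have to be heavily concentrated in the upper quartiles and strongly predict impairment independently of age. I'd check creatinine if available, without expecting it to erase the trend.

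I would conclude that higher baseline serum p-tau217 predicts greater five-year risk of cognitive impairment in this population, independently of age, sex and cohort. The observed contrast between extreme quartiles is threefold, or 20 percentage points, with a fairly wide interval given 75 people per quartile. This fits a contribution from coexisting Alzheimer pathology, although it doesn't establish the cause or type of impairment. The quartile boundaries belong to this assay and sample set and would need validation before use as clinical cutoffs.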